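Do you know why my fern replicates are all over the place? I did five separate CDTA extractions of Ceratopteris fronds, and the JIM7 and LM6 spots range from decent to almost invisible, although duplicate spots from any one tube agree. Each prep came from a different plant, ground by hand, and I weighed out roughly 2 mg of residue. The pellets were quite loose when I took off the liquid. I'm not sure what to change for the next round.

My best bet is uneven preparation of such small samples, since agreeing duplicates largely clear the spotting and detection. I would tackle these in order:

- Hand grinding leaves variable particle sizes that extract differently. Ball mill the dry residue to a uniform flour, for about two minutes at 30 Hz.
- Weighing roughly 2 mg allows large errors, especially with static. Weigh about 10 mg, record the mass and add 30 µl of CDTA solution per mg.
- Loose pellets let particles into the extract. Spin at about 16,000 g for 15 minutes, remove a fixed volume well clear of the pellet, and spin that again.
- The plants may really differ. Match frond age, and keep sterile and fertile fronds separate.

To tell technique from biology, extract three portions of one pooled, milled powder alongside your five individual plants. Spot them all on one membrane, neat and at 1:5 and 1:25, so that saturated spots do not mislead you.

If the pooled replicates agree but the plants differ, the variation is biological, so pool several matched fronds per plant and use more plants. If the pooled ones still scatter, check that the powder wets fully and stays suspended. A steel bead in each tube during shaking helps break up clumps.

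If spots stay faint, re-extract the pellets with 4 M NaOH containing 0.1% sodium borohydride. Spikemoss pectin comes out mainly in alkali, though Ceratopteris may differ. Neutralise, then probe both extracts with LM6, JIM5 and LM19. Alkali strips the esters JIM7 needs, but these three can still bind.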